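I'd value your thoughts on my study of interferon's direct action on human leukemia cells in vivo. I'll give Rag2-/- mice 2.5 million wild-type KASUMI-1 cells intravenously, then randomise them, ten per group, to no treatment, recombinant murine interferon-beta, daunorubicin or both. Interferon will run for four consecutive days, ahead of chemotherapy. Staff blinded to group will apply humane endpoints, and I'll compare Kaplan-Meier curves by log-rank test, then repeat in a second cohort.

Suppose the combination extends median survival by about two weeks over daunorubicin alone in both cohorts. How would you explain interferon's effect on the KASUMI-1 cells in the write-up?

The explanation depends on which cells can respond to the interferon you inject. Type I interferons are strongly species-restricted, and murine interferon-beta has very little activity at the human receptor. Wild-type KASUMI-1 cells carry human IFNAR1 and IFNAR2, so they are unlikely to receive a meaningful signal. Cross-reaction of human interferon with mouse receptors is not the issue here, because you are giving the mouse protein, which is fully active on the host.

That host has plenty of ways to respond. Rag2-/- mice lack mature B and T cells but retain natural killer cells, macrophages, marrow stroma and endothelium. Interferon could increase innate killing of the graft, alter the marrow niche that shelters it, or change daunorubicin exposure or tolerance. Such effects could plausibly account for two extra weeks, whereas a direct explanation would require substantial cross-species signalling that you have no reason to expect. A second cohort would confirm the benefit without distinguishing these mechanisms, and so would the interferon-only arm if it also lived longer.

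I would therefore not describe this as direct action on, or direct chemosensitisation of, KASUMI-1 cells. You could write that murine interferon-beta pretreatment prolonged survival in daunorubicin-treated xenografted mice, most likely through a host-mediated effect. Measure leukemia burden before claiming that it improved leukemia killing.

To address your intended question, first compare murine and human interferon-beta on KASUMI-1 cells in culture, using STAT1 phosphorylation or interferon-stimulated gene induction, with mouse cells as a positive control for the murine protein. I expect only the human protein to activate KASUMI-1 appreciably. Then use human interferon-beta in vivo, comparing wild-type with IFNAR1-knockout KASUMI-1 grafts. A benefit that disappears with the knockout would support direct action.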